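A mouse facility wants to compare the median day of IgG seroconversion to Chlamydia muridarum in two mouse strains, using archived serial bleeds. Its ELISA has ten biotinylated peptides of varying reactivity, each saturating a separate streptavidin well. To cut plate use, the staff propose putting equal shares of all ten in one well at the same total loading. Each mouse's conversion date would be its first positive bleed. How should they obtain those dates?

Start with how a date arises. In separate wells, a mouse converts when any peptide's signal first crosses its cutoff. In the shared well, it converts when the mixture's signal crosses the mixture's cutoff.

For total loading T, each peptide is now supplied at T/10. Mixed signals typically fall below the best individual signal, as would be expected if antibodies less often find a match for both arms. The cutoff can also rise. A weak early bleed can therefore turn negative, making conversion look later. A strain with weaker responses could then appear slower.

It follows that the mixture should contain the strongest peptides, equimolar at 25 pmol total per well, and be judged on early bleeds. The penalty is not consistent between laboratories, so measure it locally. Run about 15 positives, including early and single-peptide reactors, plus naive sera, in both formats with identical detection. Set separate cutoffs at matched specificity and count missed bleeds.

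Date seroconversion from separate wells until a mixture retains the early positives and does so again in independent mice.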